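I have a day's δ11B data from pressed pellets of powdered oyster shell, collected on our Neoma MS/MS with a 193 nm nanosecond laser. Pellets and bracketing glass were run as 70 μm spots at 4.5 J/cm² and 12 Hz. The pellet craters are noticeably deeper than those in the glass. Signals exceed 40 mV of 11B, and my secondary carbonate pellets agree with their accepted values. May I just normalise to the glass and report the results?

Ordinary bracketing corrects each sample using the neighbouring glass measurements, and its weakness is that any bias the glass does not share passes into the result. On a Neoma MS/MS with a nanosecond laser, that becomes a concern when the carbonate beam is wider than the glass beam, which tends to push δ11B upwards. You used 70 μm for both, at the same fluence and repetition rate, so that cause is absent. Go ahead as usual.

Subtract the background and calculate R, the 11B/10B ratio, for each analysis. Then use δ11B = (R_sample/R_glass) × (1000 + δ_glass) − 1000, where R_glass is the mean of the two adjacent glass ratios and δ_glass is the accepted glass value in per mil.

The deeper craters call for neither a correction nor a rerun with smaller spots. Equal diameters are the appropriate choice here even when a pellet loses material faster than glass.

Your secondary pellets already supply the accuracy check. Report their offsets alongside the oyster values, uncertainties and laser settings.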